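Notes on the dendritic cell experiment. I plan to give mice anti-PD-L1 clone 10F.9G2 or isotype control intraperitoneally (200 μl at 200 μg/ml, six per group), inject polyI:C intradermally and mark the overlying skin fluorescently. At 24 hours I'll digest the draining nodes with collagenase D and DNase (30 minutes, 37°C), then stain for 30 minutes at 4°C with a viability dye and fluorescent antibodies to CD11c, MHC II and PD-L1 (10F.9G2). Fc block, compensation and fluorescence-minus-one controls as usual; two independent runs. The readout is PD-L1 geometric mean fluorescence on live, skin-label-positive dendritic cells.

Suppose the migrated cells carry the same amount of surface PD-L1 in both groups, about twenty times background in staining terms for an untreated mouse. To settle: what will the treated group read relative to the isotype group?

If this experiment falsely showed PD-L1 loss, the controls could all look normal. Compensation, Fc block and fluorescence-minus-one samples deal with background, while the isotype group confirms staining of unoccupied PD-L1. None tests whether the epitope is free in treated mice. Because treatment and stain are both 10F.9G2, they compete for exactly the same site.

The dose is 40 μg per mouse, roughly 2 mg/kg. Even allowing for distribution and target-mediated clearance, this should occupy most PD-L1 on migrating dendritic cells at 24 hours, including newly displayed molecules. Digestion at 37°C could release some antibody, but nearly all would have to leave to restore the signal. That is unlikely for a tightly bound, bivalent IgG in 30 minutes, and cold staining allows little exchange.

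The treated group will therefore read far lower despite equal surface PD-L1. As a rough illustration, 80 to 95% occupancy would give two to five times background, against twenty for isotype. This would reflect masking and could not establish downregulation. Measure total PD-L1 with a clone verified not to compete, or saturate both groups ex vivo with unlabelled 10F.9G2 and detect it with anti-rat IgG2b before adding other rat antibodies.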